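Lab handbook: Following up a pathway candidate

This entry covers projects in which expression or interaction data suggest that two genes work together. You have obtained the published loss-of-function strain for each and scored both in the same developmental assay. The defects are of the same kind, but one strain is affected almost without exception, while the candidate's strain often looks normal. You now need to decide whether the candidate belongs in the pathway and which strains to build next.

Such data can arise because another gene covers for the candidate, because the candidate plays a minor part, or because its mutant still makes protein. Even a long-accepted null may supply enough to hide most of a gene's contribution. Settle this first, unless the allele is already verified as null in your tissue and stage.

1. Look up the lesion. Suspect leakiness if it impairs transcription but spares the coding sequence, because any remaining transcript can yield working protein. A severe phenotype elsewhere is no proof, since tissues differ in their needs.

2. Blot for protein at the relevant stage, ideally in the relevant tissue. Include wild type and any confirmed null, which identifies nonspecific bands. Check the epitope, because a C-terminal antibody misses N-terminal fragments. Total mRNA is no substitute, as it can even rise in mutants.

3. If doubt remains, obtain or make a true null before working on another gene. This step matters most, because every later inference depends on it. Delete the coding region or disrupt an essential exon common to all isoforms. Then verify protein loss, since a CRISPR frameshift can spare a shorter isoform.

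4. Score the null, the old allele, the partner's null and wild type together. Record both penetrance and severity, because strains can match in one and differ in the other.

5. Confirm with an independent marker to guard against labeling artifacts. Use rescue, a second null or a deficiency to exclude background effects.

6. Choose the next experiment from the comparison. If the null matches the partner, the original gap needs no redundant gene. This supports a shared pathway without proving binding or excluding a co-receptor. If the null stays milder, test other candidates and use it for double mutants. Enhancement of a partial allele cannot distinguish the same pathway from a parallel one.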